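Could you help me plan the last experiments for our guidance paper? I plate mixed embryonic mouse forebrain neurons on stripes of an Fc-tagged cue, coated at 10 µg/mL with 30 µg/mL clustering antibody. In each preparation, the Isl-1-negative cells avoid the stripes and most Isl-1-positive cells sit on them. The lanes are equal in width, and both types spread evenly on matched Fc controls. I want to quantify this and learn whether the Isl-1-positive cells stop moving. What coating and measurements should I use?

Stay with your current coating. A roughly fivefold increase is called for when one population is repelled and another looks indifferent, because trapping cells can take more protein than repelling them. Your Isl-1-positive cells already accumulate, and your controls are flat, so this dose reveals both responses.

For the figure, count somata of each type on and off the stripes and divide by lane area. Report D_on/(D_on + D_off) separately for the two populations, beside their Fc values, using independent preparations as replicates. Values above 0.5 indicate accumulation, and values below it indicate avoidance. A combined score would blur the two.

Then record time-lapse movies on the same coating, and identify the tracked cells afterward by Isl-1 staining. Compare their speeds before and after they enter a stripe, and do the same on Fc. Note also whether they steer onto the stripes or simply attached there at plating. Your fixed images cannot separate arrest from attraction or adhesion, so describe the result as accumulation until you have those tracks.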